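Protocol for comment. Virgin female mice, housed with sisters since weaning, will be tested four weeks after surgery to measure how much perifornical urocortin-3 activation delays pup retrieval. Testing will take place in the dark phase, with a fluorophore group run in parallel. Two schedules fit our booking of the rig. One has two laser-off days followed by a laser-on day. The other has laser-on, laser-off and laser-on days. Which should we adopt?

The first schedule assumes that repeated measurement leaves the subject unchanged. For a skill acquired by doing it, a steady baseline may instead mean that learning is complete, and that the easiest time to interfere has passed.

These females would have two undisturbed lessons in parenting. Just one can be enough for care to continue despite activation of these neurons. Learning is the probable explanation, on modest evidence, and the risk is an estimate near zero for a manipulation that works in naive animals. Adopt the second schedule.

1. Allow no contact with pups before the first stimulated test.
2. Run ON, OFF, ON a day apart, giving the fluorophore group identical light.
3. Offer two pups aged one to four days for five minutes from first snout contact. Remove them promptly, or immediately if either is bitten.
4. Keep non-retrievers in the analysis with censored latencies.
5. Test the group-by-session interaction, expecting controls to get faster and the stimulated group's deficit to emerge mainly in the second ON session.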